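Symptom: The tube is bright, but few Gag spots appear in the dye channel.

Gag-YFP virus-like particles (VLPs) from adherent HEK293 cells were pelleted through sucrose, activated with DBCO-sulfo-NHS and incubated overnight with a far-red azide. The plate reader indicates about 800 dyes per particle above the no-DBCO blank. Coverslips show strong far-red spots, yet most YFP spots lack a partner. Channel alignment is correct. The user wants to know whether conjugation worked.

Check whether extracellular vesicles account for the signal before adding more reagent. They co-purify with VLPs and can take nearly all the dye despite their common origin.

Obtain their fraction by particle tracking: f = 1 − YFP-positive/total. Measure dyes per vesicle, E, using mock-transfected material as a proxy, with equivalent culture history, vesicle concentration and reaction conditions. Estimate VLP loading as (800 − fE)/(1 − f). If this is within error of zero and few YFP spots have dye within 200 nm, conjugation worked mainly on vesicles, although VLPs may retain tens of dyes. Use the vesicles as carriers, or test genetic display.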